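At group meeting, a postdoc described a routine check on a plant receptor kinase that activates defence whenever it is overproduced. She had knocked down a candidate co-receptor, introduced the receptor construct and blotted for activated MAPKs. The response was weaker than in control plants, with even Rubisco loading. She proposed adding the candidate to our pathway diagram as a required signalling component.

A receptor can become scarcer when its co-receptor is removed, even if its own kinase-dead form overaccumulates. Even Rubisco loading cannot reveal this, so she should measure the receptor itself. If it has declined, shortage could explain her blot. She should then express a dominant-negative co-receptor in unsilenced plants, compare it with the wild-type version at matched receptor levels, and divide the immunoprecipitated receptor's phosphoprotein stain by its total protein stain. A fall in both this ratio and MAPK activation would justify the addition to the diagram.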